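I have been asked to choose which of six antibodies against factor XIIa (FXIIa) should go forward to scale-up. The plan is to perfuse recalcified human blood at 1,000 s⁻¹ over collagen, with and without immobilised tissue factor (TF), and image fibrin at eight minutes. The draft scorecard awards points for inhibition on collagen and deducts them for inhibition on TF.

That deduction could cost me the best antibody. Under these conditions, blocking FXIIa with corn trypsin inhibitor (CTI) removes more fibrin, in absolute terms, on collagen/TF than on collagen, which hardly clots. Labs disagree on this, and antibodies may behave differently, so I'll first run about three donors in duplicate, with and without 40 µg/mL CTI at collection. Does the TF spot lose more, beyond duplicate scatter? Unless that check contradicts me, I'll scrap the deduction, add the antibodies at collection too, and rank them by absolute fibrin loss on collagen/TF.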